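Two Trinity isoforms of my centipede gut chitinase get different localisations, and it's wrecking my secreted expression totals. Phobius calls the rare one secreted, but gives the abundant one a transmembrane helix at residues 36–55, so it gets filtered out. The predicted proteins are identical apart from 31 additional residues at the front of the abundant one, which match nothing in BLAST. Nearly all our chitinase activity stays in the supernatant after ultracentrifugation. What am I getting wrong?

Most likely the abundant isoform is being translated from too far upstream, and both encode the same secreted enzyme. Remove those 31 residues and your helix sits at 5–24, just where a signal peptide's hydrophobic core belongs. ORF callers favour the longest frame, so they can turn 5′ UTR into protein. Your soluble activity fits this too.

1. Check that residue 32 is methionine, trim to it and rerun Phobius and SignalP. This should reproduce the rare isoform's result, so the independent evidence must come from the transcript.
2. Inspect the original start. If the ORF is labelled 5prime_partial or lacks an initial ATG, the caller probably just read from the contig edge. If there is an upstream ATG, compare its Kozak context with the downstream one and see where orthologs begin.
3. View reads across the extension. A coverage break or lack of spanning pairs suggests misassembly or a retained intron, with abundance misassigned from shared reads.

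Unless a well-supported upstream ATG emerges, correct the start, count both as secreted and sum their TPMs. If one does, a signal anchor with subsequent shedding remains possible, and N-terminal mass spectrometry of the soluble enzyme would help distinguish it.

Before recalculating totals, screen your other rejected proteins for a lone helix within the first 70 residues and a methionine shortly before it, since the same error probably affects them.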